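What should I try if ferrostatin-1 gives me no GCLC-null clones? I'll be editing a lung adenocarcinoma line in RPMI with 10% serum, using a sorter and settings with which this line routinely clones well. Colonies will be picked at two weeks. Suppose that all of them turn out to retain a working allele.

Best answer: Sorting damage is an unlikely culprit, given how well the line normally clones.

Look instead at the rescue, which blocks just one consequence of losing a widely used metabolite. If another consequence kills first, only cells that escaped the knockout will grow, and the gene will seem impossible to delete.

Ferrostatin-1 covers ferroptosis, whereas pancreatic cancer cells without GCLC can die mostly by apoptosis. Findings vary between labs, and for your lung line this is only a suspicion.

I would repeat the sort into fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, and wait for slow colonies. Use both, because glutathione alone can sustain a few days' growth without yielding clones. Don't count on the ethyl ester either, as it may not restore intracellular glutathione.

If you get nulls, withdraw the pair and follow viability and BODIPY C11 oxidation for 96 hours, with a ferroptosis-positive control. Partial rescue by 20 µM Q-VD-OPh, with no lipid peroxidation and no rescue by 10 µM vitamin E, would point to apoptosis in your line too.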